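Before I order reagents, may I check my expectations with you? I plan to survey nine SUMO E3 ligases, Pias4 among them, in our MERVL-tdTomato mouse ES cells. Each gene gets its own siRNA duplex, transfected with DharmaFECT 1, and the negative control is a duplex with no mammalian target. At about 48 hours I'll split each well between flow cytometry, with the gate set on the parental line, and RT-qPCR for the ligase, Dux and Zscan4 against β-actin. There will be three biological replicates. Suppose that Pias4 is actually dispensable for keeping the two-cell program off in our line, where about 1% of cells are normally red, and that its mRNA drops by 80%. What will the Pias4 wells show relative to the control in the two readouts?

I'll start with the duplex entering the cells. Lipid exposure and transfection stress could nudge the two-cell program, but the control receives the same treatment, so that should largely cancel. Once loaded into Argonaute, the guide cuts Pias4 mRNA, which by your assumption does nothing to the program.

Where else could the guide go? Its seed can pair with other transcripts, and a non-targeting control has a different seed, so it can't reveal that. If one of those transcripts restrained Dux, then Dux, Zscan4 and tdTomato would rise together, and their agreement would prove nothing about specificity. But seed effects usually lower transcripts modestly, often by less than half. To turn 1% red cells into several percent within 48 hours, this particular duplex would have to hit a dose-sensitive repressor hard enough or cause appreciable stress. That is possible, and more so somewhere among nine duplexes, but I wouldn't predict it for any given one.

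Then I follow the cells into the two measurements. Both come from the same well, and the parental gate applies equally to each condition. On the RNA side, Dux is scarce and its template is a multicopy repeat, so residual genomic DNA could supply much of its signal. That would tend to hide a real change rather than create one here, and DNase treatment with a no-RT control will check it.

I expect the Pias4 wells to look like the control, with about 1% red cells and Dux and Zscan4 near onefold, allowing for the scatter of transcripts from a rare subpopulation. Pias4 mRNA itself will be about 20% of control. The plan is reasonable as a first survey, and I would confirm any ligase that does score with an independent duplex or an siRNA-resistant rescue.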